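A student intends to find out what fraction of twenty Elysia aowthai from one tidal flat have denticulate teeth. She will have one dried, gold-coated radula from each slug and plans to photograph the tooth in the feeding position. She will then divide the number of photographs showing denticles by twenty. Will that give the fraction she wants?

Each tooth forms separately, waits in the ascending limb, serves in feeding and retires down the descending limb. Her photograph thus samples one tooth from a succession. In this species that succession can include both smooth and finely denticulate edges. The cause is unknown, so no position can be assumed reliable.

It follows that the two outcomes carry unequal weight. A denticulate tooth proves that its owner makes denticles, while a smooth one may have denticulate neighbours. Her fraction is therefore only a lower bound. Older teeth can bear denticles when the feeding tooth looks smooth, but too little material is known to say how often.

To narrow the gap, she must search further within each animal. Under the scanning electron microscope, at 15 kV, she should take an overview and compare the feeding tooth with descending teeth. If all look smooth, she should examine every clean, unbroken edge visible in both limbs, noting her coverage. Since one slug can show both states, this difference alone cannot indicate two species. She should count every animal with a clearly denticulate tooth, and illustrate mixed radulae with tooth positions.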